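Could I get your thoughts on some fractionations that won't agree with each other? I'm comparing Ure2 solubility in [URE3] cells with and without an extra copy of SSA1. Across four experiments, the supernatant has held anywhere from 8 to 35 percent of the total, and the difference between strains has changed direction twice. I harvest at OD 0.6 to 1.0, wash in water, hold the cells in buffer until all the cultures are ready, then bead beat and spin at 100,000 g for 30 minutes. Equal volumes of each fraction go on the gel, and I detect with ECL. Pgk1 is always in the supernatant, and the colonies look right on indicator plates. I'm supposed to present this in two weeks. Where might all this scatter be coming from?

My best bet is the wait in buffer. Starving cells lose ATP and change their chaperone activity, and whichever culture is ready first waits longest, which could reverse your strain difference. In order, I would fix these:

1. Standardize the harvest. Collect each culture at the same OD, around 0.6, after several doublings, then pellet and freeze immediately. Lyse all samples together.
2. Check the blot. ECL saturates easily, so run a twofold dilution series and use a digital imager or fluorescent secondary. Resuspend pellets in the original volume so that equal loads represent equal cell numbers.
3. Make sure aggregates dissolve. Ure2 polymers can resist ordinary sample buffer, so boil all fractions in SDS buffer with 8 M urea. Supernatant plus pellet should match the input.
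4. Keep lysis and spinning consistent. Use fixed, cold beating cycles, preclear gently, match protein concentrations, and leave a little liquid above the pellet. Pgk1 won't reveal aggregate carryover.

To locate the scatter quickly, rerun any saved fractions on one blot. If they now agree, detection was the problem. Otherwise, split one culture, freeze half immediately, hold half for your longest usual wait, and fractionate each in duplicate.

That leaves the second week for three or four paired biological replicates, with a [ure-o] control. If the difference still changes sign, show the individual points and report no consistent effect of extra SSA1.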